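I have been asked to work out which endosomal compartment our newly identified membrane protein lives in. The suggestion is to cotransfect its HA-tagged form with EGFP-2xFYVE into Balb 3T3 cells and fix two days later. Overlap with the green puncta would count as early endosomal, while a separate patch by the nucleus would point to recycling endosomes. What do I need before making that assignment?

One of my two possible answers would be missing. Under these conditions 2xFYVE eliminates the central Rab11a compartment and transferrin ends up in swollen probe-positive endosomes, so a recycling protein might look early endosomal. The effect requires PI3P binding. My own guess is that the probe crowds out proteins that use the lipid to build the compartment.

Choosing faint cells won't protect me, as they also lose central transferrin receptor. A release assay would simply come out normal.

I'll run the intended transfection alongside EGFP alone and the non-binding double C215S probe, feed labelled transferrin for 45 minutes, and stain Rab11a. In confocal stacks I'll score whether each marker clusters beside or below the nucleus, covering a few dozen cells per construct, faint ones too, plus untransfected neighbours.

If the probe cells fall short, I'll try less DNA or one day of expression and score again. Should neither match the controls, I'll transfect our protein alone and assign it against endogenous EEA1 and Rab11a.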